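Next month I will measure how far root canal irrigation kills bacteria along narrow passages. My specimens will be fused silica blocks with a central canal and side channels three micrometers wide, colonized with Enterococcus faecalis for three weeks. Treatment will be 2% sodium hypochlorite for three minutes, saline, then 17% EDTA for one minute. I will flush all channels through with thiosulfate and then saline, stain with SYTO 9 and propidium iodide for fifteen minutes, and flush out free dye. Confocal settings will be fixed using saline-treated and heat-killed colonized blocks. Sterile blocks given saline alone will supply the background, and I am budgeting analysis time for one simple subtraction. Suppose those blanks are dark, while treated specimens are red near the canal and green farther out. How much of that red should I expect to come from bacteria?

My blanks will have met only saline, whereas the specimens will have met hypochlorite, EDTA and thiosulfate. The subtraction therefore depends on whether irrigation makes the block itself fluoresce or hold dye. In dentin that would be a serious concern, because these irrigants alter collagen and strip mineral, exposing new surfaces. Fused silica has neither collagen nor calcium mineral, and a few minutes in these solutions should leave it essentially unchanged. Its negatively charged surface can attract cationic dyes, but the blanks have that surface too, are stained after the same saline, and are dark.

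Could dye or reagent linger in passages only three micrometers wide? That would be plausible in blind ends, but these channels are flushed through. Thiosulfate quenches the hypochlorite, saline clears the soluble products, and the last flush removes free dye. Propidium iodide also fluoresces weakly until it binds nucleic acid, and the bacteria are the only source of nucleic acid in the block.

Some of that will be extracellular DNA in a three-week biofilm, so I cannot assign every red pixel to a cell. It is still bacterial material, and the saline-treated colonized blocks will show how much red is present without irrigation. Together with the heat-killed blocks, they would also expose a color gradient caused by optics or uneven staining. Red near the canal and green beyond is what I would expect as hypochlorite is consumed along a channel.

Hypochlorite can also dissolve cells or damage their DNA until it stains poorly, and flushing can carry the remains away. Those effects reduce red where treatment is strongest. They mean that brightness is not a tally of killed cells, but they add no false red and should do little to shift the outer boundary between red and green.

I expect nearly all the red above background to come from bacteria, mostly membrane-damaged cells with some released DNA. I am fairly confident of that without being able to give a percentage, and I will keep the saline blanks and the single subtraction.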